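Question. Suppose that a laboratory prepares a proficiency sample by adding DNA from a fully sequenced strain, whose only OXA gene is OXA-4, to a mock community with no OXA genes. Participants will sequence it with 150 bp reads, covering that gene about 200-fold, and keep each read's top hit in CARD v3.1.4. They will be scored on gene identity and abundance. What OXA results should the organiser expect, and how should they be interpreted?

Model answer. The obvious concern is that the added gene will be missed through shallow sampling, but 200-fold coverage rules that out.

More important is that each fragment must receive exactly one name from a collection of overlapping references. A fragment from a shared region supports all of them equally. Forcing a choice distributes the evidence for one object among several labels, and collecting more fragments does not cure this.

Here the object is the 831 bp OXA-4 gene. The database also holds 768 bp of it as OXA-33 and 705 bp as OXA-140, besides closely related full-length alleles. The organiser should expect several OXA-1 family names, with the abundance split among them. The proportions depend on how the software breaks ties, and OXA-4 need not lead. A participant with flawless bench work could thus be marked down for both contamination and poor recovery.

The labels should be resolved before scoring. Participants should align the reported references against the whole family and merge entries wholly contained in a longer allele. This leads from OXA-33 and OXA-140 to OXA-4, whereas assuming the familiar OXA-1 would give the wrong answer. They should then confirm the complete gene by assembly, count each read once against its full 831 bp, and submit one allele, one abundance and the original labels merged.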